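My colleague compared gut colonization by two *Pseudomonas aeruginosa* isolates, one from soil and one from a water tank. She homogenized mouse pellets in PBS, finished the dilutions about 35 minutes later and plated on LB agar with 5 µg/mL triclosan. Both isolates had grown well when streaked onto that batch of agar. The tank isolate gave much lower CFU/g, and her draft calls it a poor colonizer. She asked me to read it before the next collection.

The conclusion has to wait, because her processing could create this difference. Roughly half an hour in PBS can make *P. aeruginosa* plate poorly on LB-triclosan while remaining viable. In feces, one strain may be undercounted tenfold or more while another is unaffected. Her streaks could not reveal this, since those cells never sat in PBS.

The most important change is to plate the next PBS homogenates on Vogel–Bonner minimal (VBM) agar without triclosan. It selects by metabolism and recovers PBS-exposed cells well. If she needs triclosan, LB broth must replace PBS in every wash, homogenization and dilution, with samples kept cool and handled quickly. That route works for pure cultures but needs validating in feces.

I recommend the following procedure.

1. Grow three independent cultures of each isolate. Process each in both PBS and LB for 35 minutes at her usual temperature, then plate on plain LB and the candidate selective agars.
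2. Divide each selective count by its matching plain count. Choose a combination near one for both isolates.
3. Plate feces from uninoculated mice to confirm that the agar suppresses background organisms.
4. Weigh fresh pellets and homogenize each in 1 mL of the chosen liquid. Serially transfer 20 µL into 180 µL, and plate several dilutions.
5. Check for roughly tenfold steps. If a lawn is followed by a nearly bare triclosan plate, repeat on VBM.
6. Calculate CFU/g as colonies × dilution factor × homogenate mL ÷ (plated mL × pellet grams).

She should not rescale the old numbers, because recovery appears to change with plating density as well as strain. The evidence for this effect comes from one laboratory and is especially thin in mice, so she should also plate the same homogenates on both selective agars. If the gap between isolates persists on validated VBM, she has grounds to report a colonization difference.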